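Dear colleague,

A hasty reader, seeing few colonies from yeast that lack the enzyme Cht3, would conclude that few cells were plated. But in rich broth these cells stay joined after division, and a whole clump founds one colony. Any count can fall this way when its objects have several members.

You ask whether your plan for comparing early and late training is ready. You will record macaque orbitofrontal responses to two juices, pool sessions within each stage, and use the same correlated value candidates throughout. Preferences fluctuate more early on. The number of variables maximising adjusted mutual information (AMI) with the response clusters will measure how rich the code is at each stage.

You too are counting objects that can join, and wherever more join, fewer are seen. Your colonies are clusters, and your cells are variables. Correlation puts clusters near each other, and fluctuating preferences probably merge them. Both counts may be low, and I suspect the early one will suffer more, making an unchanged code seem to grow.

Please revise first. AMI's peak is conservative, so use it for which variables fit and estimate how many separately. At each stage, add variables by regression while each explains at least another 5% of responses. Also simulate one fixed set with each stage's noise and preference variation. If AMI's counts differ there, your real difference cannot by itself demonstrate learning.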